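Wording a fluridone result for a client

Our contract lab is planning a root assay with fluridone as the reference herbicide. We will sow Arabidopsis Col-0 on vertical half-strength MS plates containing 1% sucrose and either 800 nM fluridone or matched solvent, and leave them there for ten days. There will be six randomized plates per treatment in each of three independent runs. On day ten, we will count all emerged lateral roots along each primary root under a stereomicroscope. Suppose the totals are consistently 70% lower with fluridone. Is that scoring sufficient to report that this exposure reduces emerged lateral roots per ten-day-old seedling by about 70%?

I need to see whether the sentence claims anything beyond what gets counted. The measurement is emerged laterals along each primary root on day ten, and the claim concerns emerged laterals per ten-day-old seedling. For that to fail, the counts would have to misrepresent the seedlings, or something other than treatment would have to separate the groups.

What I am trusting most is that roots are equally countable in both groups. Fluridone blocks carotenoid synthesis, so treated seedlings may be bleached and stunted, with stubby laterals that are easier to overlook. Could short roots be masquerading as absent ones? On a coarse plate scan, perhaps. Under a stereomicroscope, with roots lying along the agar surface, even short emerged laterals are visible. A few borderline cases could hardly manufacture a 70% drop, and primordia still inside the root fall outside the stated endpoint.

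A shorter primary root might well carry fewer laterals, and sucrose may only partly make up for lost photosynthesis. Exposure from sowing could also alter germination timing or developmental pace. Those possibilities would matter if I were claiming reduced branching density or specific inhibition of initiation. Here they are simply routes by which this exposure changes the total at a fixed age, so none makes the sentence false.

Could the plates themselves produce the difference? Seedlings sharing a plate are not independent, but six randomized plates per treatment in each of three independent runs provide real replication, and matched solvent accounts for the vehicle. I cannot see position or batch effects consistently producing so large a reduction.

Yes, I am confident the scoring is sufficient, and I would run the assay as planned. Given that outcome, report that continuous exposure to 800 nM fluridone from sowing reduced emerged lateral roots per ten-day-old Col-0 seedling by about 70% relative to solvent controls under these culture conditions.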